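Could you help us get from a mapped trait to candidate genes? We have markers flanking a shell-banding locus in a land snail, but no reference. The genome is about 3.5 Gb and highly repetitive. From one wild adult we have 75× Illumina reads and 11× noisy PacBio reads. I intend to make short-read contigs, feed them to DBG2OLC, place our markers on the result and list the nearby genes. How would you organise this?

Your gene list depends on how far the assembly extends from each marker, so put your effort into selecting the contigs that DBG2OLC sees. It uses them to decide which long reads overlap. Passing them all along lets collapsed repeats connect distant regions, while erroneous and very short contigs add noise. That can break up your interval.

Begin with unscaffolded contigs from SparseAssembler and draw a scatterplot of depth against length. The long contigs will mark the single-copy band, probably well below 75× because of trimming and k-mer counting. Keep contigs longer than about 300 bp within that band, taking 50% to 150% of its centre as a first window. Your wild snail may have real heterozygous contigs at half depth, so prepare a second set with a lower floor.

Be ready to throw away the great majority of contigs and perhaps 40% of their bases. Genes in that fraction can still arrive through the long reads, and the assembly can end up larger as well as more contiguous.

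Assemble both sets, plus an unfiltered one, using PacBio reads no shorter than 1 kb. Start each with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, adding `LD 0` so that compressed reads are recalculated. Weigh N50 and total length together before adjusting further. The comparison matters because the evidence for filtering is slim and comes from inbred material.

Take the best candidate through consensus with its own contig set, and polish it with the Illumina data. Check BUSCO for missing and duplicated genes. Remapped reads should pair properly and give unimodal depth and insert sizes.

Now place the markers, compare their order with your genetic map, and inspect long-read support across the region before annotating it. Repeats will still leave gaps, so if the flanking markers land on different contigs, report the candidate list as incomplete.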